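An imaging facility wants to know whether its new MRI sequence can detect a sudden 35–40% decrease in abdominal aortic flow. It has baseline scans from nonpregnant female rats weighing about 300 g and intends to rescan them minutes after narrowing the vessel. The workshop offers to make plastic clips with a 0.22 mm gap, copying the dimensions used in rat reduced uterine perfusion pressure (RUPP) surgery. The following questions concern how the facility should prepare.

**Question 1. Would the proposed clip provide the intended test?**

No. Customary RUPP gaps of 0.20–0.23 mm leave the aorta barely open. In a pregnant rat, expect 0.23 mm to eliminate roughly 85% of downstream flow straight away. The often quoted 40% does not apply to this measurement. Pressure is a separate quantity, and the milder tissue deficits seen days later probably reflect compensation. The sequence might easily detect such a drastic change and still be unable to see a moderate one.

**Question 2. How should the facility choose its gap?**

First, it should specify the vessel, quantity and time, which here means volume flow in the distal aorta within minutes of clipping. A borrowed calibration must match all three.

Second, it should request a 0.43 mm (0.017 inch) gap, along with neighbors such as 0.38 and 0.48 mm. This is the change that matters most.

Third, it should test pilot rats on the bench, with a transit-time flow probe distal to the clip site, between the renal arteries and the iliac bifurcation. Recording runs for ten minutes before the clip is applied and five minutes afterward, at a constant anesthetic depth.

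Fourth, it should calculate each animal's percentage reduction as 100 × (1 − flow after / flow before). A hypothetical baseline of 10 ml/min would need to fall to 6.0–6.5 ml/min.

Finally, it should widen the gap when too little flow remains and narrow it when too much remains. The steps must be small because flow is not proportional to gap.

**Question 3. Why not simply adopt 0.43 mm and skip the pilots?**

The evidence behind these figures is modest, and the starting gap comes from older work. These rats may have different aortic dimensions, and a plastic clip may compress the vessel differently from a metal one. Only direct measurement establishes the reduction that the scanner is being asked to detect. Any later change in animal size or clip design calls for another calibration.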